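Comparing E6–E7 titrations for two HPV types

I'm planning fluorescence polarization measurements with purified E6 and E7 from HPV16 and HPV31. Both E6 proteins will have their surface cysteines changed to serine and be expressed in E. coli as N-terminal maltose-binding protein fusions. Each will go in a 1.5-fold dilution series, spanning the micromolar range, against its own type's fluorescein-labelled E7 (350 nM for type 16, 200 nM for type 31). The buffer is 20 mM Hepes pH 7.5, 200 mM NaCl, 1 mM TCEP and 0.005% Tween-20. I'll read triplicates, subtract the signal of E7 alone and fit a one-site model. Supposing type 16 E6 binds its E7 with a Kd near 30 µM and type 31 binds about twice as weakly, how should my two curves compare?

If I imagine getting tidy triplicates and a wrong comparison, the step I'd suspect is the subtraction. E7 alone cannot reveal anything caused by adding concentrated fusion protein. Could maltose-binding protein itself bind the tracer? It would need an affinity approaching that of E6 to dominate, and I see little reason for that with a soluble, acidic tag and acidic E7 in 200 mM salt and detergent. Viscosity is real but small: 100 µM of a roughly 60 kDa fusion is 6 mg/ml, which should raise viscosity by a few percent and polarization by roughly a few millipolarization units. That matters only if the binding window is tiny. A titration of the tag alone would check both, but I expect its mass mainly to enlarge the genuine signal.

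Working back from the fit, I could also be misled by a poorly defined plateau. At 100 µM E6, occupancy would be only about 77% for type 16 and 63% for type 31. Stopping much lower could blur a twofold difference, so I'd reach roughly 200 to 300 µM if the proteins stay soluble. This limits precision without changing the expected order.

Could the unequal tracer concentrations shift things? Both are around a hundredfold or more below their Kd values, so depletion of free E6 moves the midpoints by less than 1%. I can dismiss that.

I therefore expect two rising, hyperbolic curves, sigmoidal on a log axis, with half-maximal responses near 30 µM for type 16 and 60 µM for type 31. The type 31 curve should have the same normalized shape, shifted right by 0.3 log units, or about 1.7 dilution steps. At 30 µM E6, the tracers should be about 50% and 33% bound, respectively. I'd fit the amplitudes separately and compare midpoints, because plateau heights depend on fluorescein mobility and complex size and need not match.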